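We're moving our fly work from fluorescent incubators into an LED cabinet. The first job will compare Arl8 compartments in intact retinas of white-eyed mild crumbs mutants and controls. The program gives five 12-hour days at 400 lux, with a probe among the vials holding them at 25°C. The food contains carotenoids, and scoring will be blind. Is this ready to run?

People usually ask about heat in a new cabinet, but your probe takes care of that. I would look instead at the weak input to the pathway you are testing. Cells with reduced capacity often look healthy until they have enough material to process.

In these eyes the input is light, and the material is probably rhodopsin sent for degradation. I suspect that 400 lux will leave the genotypes looking alike, so that you would wrongly dismiss an early lysosomal change. I can't give you a threshold, since the minimum is unknown and equal lux from different lamps need not be equal to a fly.

Run a pilot first. The working conditions for this allele are 12 hours at 2,100–2,500 lux and 12 hours of darkness, which reveal larger, brighter compartments while preserving the retina for ten days. Start there, measure at the vials, and cover any display that glows at night.

After five days, let the controls calibrate your LEDs. You want Arl8 rows along the photoreceptors. If rows are missing and clusters rare, increase the light. If large clusters are common, look for night-time leaks or reduce exposure. Begin the real comparison once controls show rows and phalloidin shows intact mutant rhabdomeres.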